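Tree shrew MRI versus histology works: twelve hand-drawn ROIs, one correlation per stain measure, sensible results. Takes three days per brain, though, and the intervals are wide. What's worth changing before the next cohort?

I'd automate the ROI drawing and spend the time saved on more animals, since their number probably limits your precision. Time each step on one brain first, in case the three days mostly go elsewhere.

1. Draw the twelve ROIs once on a study template and propagate them with ANTs or similar. Register sections to the MRI, ideally through block-face photographs, and correct only the failures. Your hand-drawn set provides a ready test.

2. Batch the stain measurements in QuPath with fixed settings. Include a reference section in each staining run so that drift is visible.

3. Fit a mixed model with animal as a grouping factor, separating differences between regions from differences between animals. If you previously treated all ROIs as independent, the honest intervals may be wider. If your stain measures correlate with each other, also enter them together, though this can cost precision. Dispersed white matter often has less myelin, for example, so a correlation with dispersion alone can partly reflect density.

4. Use the existing data to simulate the next cohort. Halving an interval takes roughly four times as many animals, but if adjacent sections disagree substantially, averaging three to five per ROI is a cheaper gain.

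5. Choose one primary pairing of MRI and stain measures in advance, and make sure the regions span its range.

I'd move to voxelwise comparison only if variation within regions matters, as it demands much better registration. Keep acquisition and staining unchanged, and rerun the first cohort through the new pipeline so that you can pool them.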